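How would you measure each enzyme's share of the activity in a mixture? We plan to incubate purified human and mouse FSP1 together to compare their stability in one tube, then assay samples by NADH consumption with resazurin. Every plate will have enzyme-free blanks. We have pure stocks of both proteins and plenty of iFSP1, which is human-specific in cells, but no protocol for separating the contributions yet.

Background NADH oxidation would be most people's concern, but your blanks let you subtract it. The harder part is that you'll be tempted to switch off one component on the strength of its selectivity in cells. With purified enzymes, the margin may be too narrow for any dose to silence one while leaving the other intact.

Here it is only about 40-fold. The IC50 of iFSP1 in this assay is roughly 0.33 μM for human FSP1 and, for unexplained reasons, 13 μM for mouse. If you added 30 μM and called the remainder mouse, you would miss about 70% of the mouse contribution and credit it to human.

Instead, titrate each pure stock at your fixed substrate concentrations, and choose the geometric mean of the IC50 values, near 2 μM. On each plate, measure the fraction of activity remaining at that dose for pure human (H), pure mouse (M) and the mixture (R). Expect H near 0.14 and M near 0.86. Provided the rates add, the mouse share is (R − H)/(M − H). Check that known mixtures give the right shares before starting the time course.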